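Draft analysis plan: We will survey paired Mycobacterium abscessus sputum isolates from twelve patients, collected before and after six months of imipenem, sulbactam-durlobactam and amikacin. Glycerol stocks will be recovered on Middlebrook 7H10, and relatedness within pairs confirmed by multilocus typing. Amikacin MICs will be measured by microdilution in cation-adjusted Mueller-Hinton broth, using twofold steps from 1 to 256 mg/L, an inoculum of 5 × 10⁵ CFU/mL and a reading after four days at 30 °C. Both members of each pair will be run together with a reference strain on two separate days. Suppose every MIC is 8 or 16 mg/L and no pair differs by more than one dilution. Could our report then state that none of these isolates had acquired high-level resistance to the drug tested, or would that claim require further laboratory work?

The drug tested is amikacin, and a clear well tells me only that the inoculum failed to grow visibly in four days. I need to know whether a highly resistant isolate could leave wells clear at 8 or 16 mg/L.

Delayed, inducible resistance is the first worry with M. abscessus, but the fourteen-day reading exists for macrolides and erm(41). Acquired high-level amikacin resistance typically comes from a 16S rRNA mutation, usually A1408G. This species has a single rRNA operon, so no susceptible copies mask the change, and it needs no induction. I would expect such a mutant to grow through 256 mg/L, at least four dilutions above these results.

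Could poor growth imitate inhibition? Four days at 30 °C in this broth is standard for rapid growers, and a valid MIC already requires adequate growth in the drug-free well. Drug decay would push MICs upward, which cannot produce false susceptibility. Imipenem's instability is irrelevant because it is not in the plate. A gross dilution error should show in the reference strain, and runs on two days guard against a one-off mistake.

Could resistance vanish during recovery? A chromosomal substitution should survive freezing and brief drug-free culture. A rare resistant subpopulation in the sputum might have been missed when the isolate was picked, but the claim concerns these isolates, not every bacterium in each patient. Likewise, multilocus typing might miss replacement by a close relative, but that would not make any tested isolate highly resistant. A one-dilution difference within a pair is ordinary assay variation.

None of this gives me a credible way for the stated resistance to be hidden, and sequencing would add little to a directly measured phenotype. I am highly confident that no further laboratory work is needed. I would report that none of the isolates had acquired high-level amikacin resistance, with all MICs at 8 or 16 mg/L and paired values within one dilution.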